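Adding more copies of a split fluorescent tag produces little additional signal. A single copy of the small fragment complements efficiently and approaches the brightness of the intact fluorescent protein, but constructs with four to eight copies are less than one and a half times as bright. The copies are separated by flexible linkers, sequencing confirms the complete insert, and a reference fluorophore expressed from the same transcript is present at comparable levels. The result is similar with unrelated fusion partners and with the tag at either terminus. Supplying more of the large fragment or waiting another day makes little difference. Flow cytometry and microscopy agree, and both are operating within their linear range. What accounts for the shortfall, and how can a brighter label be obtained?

Most likely, only one or two sites per array are complementing. The small fragment is a partly hydrophobic beta strand, and flexible repeats can stick to one another, hiding sites however much large fragment is supplied.

The possibilities, in order, are:

1. The repeats collapse or aggregate. Model the array and barrel, then trim sticky residues the fold does not need. For mNeonGreen3A, remove each repeat's final Asp-Met-Met and try adding one or two terminal aspartates for repulsion, with or without the more polar tyrosine replacing Phe12. Other strands may need different edits. Charged or rigid helical spacers may also help.
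2. Assembled barrels obstruct neighboring sites. Lengthen the spacers to 15 to 25 residues.
3. The sites fill, but neighbors quench each other through contact or energy transfer to dark chromophores. Use rigid spacers or a better-maturing fluorescent protein.

Compare the fluorescence lifetimes of single and tandem tags first. A shorter lifetime indicates quenching, while an unchanged one favors empty or immature sites. Confirm by measuring how much large fragment copurifies per array. The reference fluorophore reports expression but not fusion stability, so also check for degradation by western blot.

Test redesigned strands and spacers beside the original at one, two and four copies before building longer arrays. Choose by array brightness, since single tags hide the defect. For the quickest brighter label, switch to the established GFP11x7 with GFP1-10, which scales roughly with copy number. If you need another color, try HaloTag with a Janelia Fluor dye, or SunTag if the target tolerates a large complex.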